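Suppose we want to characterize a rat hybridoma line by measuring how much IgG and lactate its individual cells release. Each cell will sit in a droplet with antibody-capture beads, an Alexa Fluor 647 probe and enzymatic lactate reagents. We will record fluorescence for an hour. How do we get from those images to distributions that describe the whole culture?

Secreted IgG draws probe onto the beads. This redistributes dye within the droplet, so we assume that whole-droplet intensity, I, stays nearly constant unless fluorescence is lost.

Now let a fraction f of the fluorescence remain. Assuming, for illustration, that beads and surroundings dim equally, bead intensity B becomes fB and I becomes fI. Their ratio is still B/I. The usual readout can therefore conceal dye loss, whereas I reveals it.

Such loss occurs in mouse splenic B cells with Sigma MAK064, where roughly 10–60% of occupied droplets fade and their IgG becomes unmeasurable. For a rat hybridoma, that is a reason to check. Image cells plus kit, cells without kit, and cell-free kit plus lactate, including the most active cultures. If all stay stable, use the combined assay. If the cell-free mixture fades, try another dye or kit and retest with live cells. Fading confined to cells plus kit calls for scoring.

Image about every ten minutes, following empty droplets for photobleaching. The lowest remaining fraction is f = lowest subsequent I / first I, which gives:

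loss (%) = 100 × (1 − f) = 100 × (first I − lowest subsequent I) / first I.

Occupied, kit-free droplets show how large this value gets through ordinary variation. Set the threshold at their median plus three standard deviations, deriving your own value even though about 10% is typical for the mouse cells. Flag larger losses before calculating secretion, inspect them for tracking errors, and report the flagged fraction, p, for each condition.

Finally, mean lactate release equals p × flagged mean + (1 − p) × unflagged mean. Discarding flagged cells leaves only the unflagged mean, which is too low whenever flagged cells release more, as they do in the mouse system. Therefore keep flagged cells for lactate, record their IgG as unmeasurable rather than zero, and obtain the culture's IgG distribution from a parallel kit-free run.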